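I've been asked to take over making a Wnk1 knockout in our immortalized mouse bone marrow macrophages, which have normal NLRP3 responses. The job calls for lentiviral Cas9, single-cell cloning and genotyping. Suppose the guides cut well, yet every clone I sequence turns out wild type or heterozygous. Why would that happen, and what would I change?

That is the outcome I should expect, because cloning doesn't recover Wnk1 nulls from these cells while the NLRP3–ASC–caspase-1 pathway works. The dependence on that pathway is known. The cells' fate is less certain: probably pyroptosis, possibly a failure to expand.

With a parent missing one of those three proteins, I'd get about one null per five clones, though I'd give up the inflammasome. Any inflammasome experiments would need Cre deletion in floxed cells and a prompt assay. Since my job is a permanent line, I'll start from ASC-deficient cells and screen 18–36 clones.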